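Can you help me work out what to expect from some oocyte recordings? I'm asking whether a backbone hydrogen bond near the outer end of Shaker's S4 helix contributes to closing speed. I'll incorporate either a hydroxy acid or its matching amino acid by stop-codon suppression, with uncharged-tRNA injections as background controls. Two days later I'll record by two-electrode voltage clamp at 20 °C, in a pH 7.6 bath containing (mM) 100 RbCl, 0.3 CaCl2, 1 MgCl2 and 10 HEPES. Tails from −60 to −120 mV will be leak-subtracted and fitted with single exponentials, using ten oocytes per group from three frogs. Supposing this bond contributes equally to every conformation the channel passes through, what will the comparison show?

Let's draw the open state, the closed state and the barrier between them. Closing speed depends on the height of that barrier above the open state. The hydroxy acid replaces an amide with an ester, removing the NH donor and weakening the neighbouring carbonyl as an acceptor. If the bond contributes equally to every conformation, including the transition state, removing it lifts our whole drawing by the same amount and leaves the barrier unchanged.

Now we can ask what else the bath does. Rubidium lingers in the pore and slows closing, and it can shift apparent voltage dependence, so our time constants won't be those in potassium. To spoil the comparison, though, it would have to act differently on the two channels. They have identical pores and side chains, and our premise gives them the same gating energetics, so its effect should be shared. The same goes for surface-charge screening by calcium and magnesium.

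Could the buffer or the two-day incubation hydrolyse the ester? We would need a substantial fraction of channels to be cleaved, and these esters are generally stable near neutral pH at oocyte temperatures. Efficient cleavage takes much stronger alkali than HEPES at pH 7.6.

The tRNA could also be recharged by the oocyte, or the stop codon read through, giving both groups the same unintended channels and a false resemblance. Those channels would have to carry much of the current, which your uncharged-tRNA controls would reveal, along with any endogenous current encouraged by low calcium.

With those control currents small, we expect the hydroxy-acid and amino-acid channels to have the same closing time constants, within scatter, from −60 to −120 mV. Both will show rubidium-slowed tails that speed up at more negative voltages. The bond could still stabilise the helix while contributing nothing to closing speed.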